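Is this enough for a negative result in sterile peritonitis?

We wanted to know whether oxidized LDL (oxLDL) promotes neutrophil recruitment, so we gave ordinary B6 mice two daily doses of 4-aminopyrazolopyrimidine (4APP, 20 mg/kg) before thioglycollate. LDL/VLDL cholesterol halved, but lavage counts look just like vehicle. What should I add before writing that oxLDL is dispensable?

Most people would add mice and point to the cholesterol drop as proof of depletion. But relative oxLDL ≈ relative LDL × relative oxidation per unit of LDL. After 4APP, the remaining LDL can be almost twice as oxidized, so your groups may have had equal exposure: 0.5 × 2 = 1.

Support for this is limited to short dosing in B6 mice, so check yours. Bleed into EDTA plus antioxidants, and probe equal plasma volumes for oxidized phospholipids (antibody E06) and apolipoprotein B (apoB), with native and oxidized LDL standards. **Require a fall in oxLDL per mL beyond assay noise and vehicle scatter.** E06/apoB only describes oxidation per particle. Cross-check the multiplication using hydroperoxides in gel-filtered LDL at equal protein.

If nothing fell, curb oxidation too. Try mice lacking the oxidase Nox2, comparing 4APP with vehicle within each genotype. If recruitment then declines, oxLDL should rescue it, whereas verified native LDL at equal apoB should not. For now, your result leaves the question open.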